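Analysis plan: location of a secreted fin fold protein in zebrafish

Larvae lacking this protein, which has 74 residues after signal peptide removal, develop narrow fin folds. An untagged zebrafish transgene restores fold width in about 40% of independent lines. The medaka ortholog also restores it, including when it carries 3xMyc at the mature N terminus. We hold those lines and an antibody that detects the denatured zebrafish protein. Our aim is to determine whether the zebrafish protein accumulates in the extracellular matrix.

**Rationale.** Every zebrafish fusion will be considered of unknown activity until it rescues the mutant. Simply copying the medaka design could yield an entirely inactive protein. Rescue across species demonstrates conserved function, but the packing, surface charge and processing that accommodate a tag may have diverged. Evidence on how often this happens is thin, and no level of sequence identity is known to be safe, so a pilot will decide.

**Constructs.** We will make N-terminal 3xMyc, N-terminal single Myc and C-terminal single Myc fusions in parallel. Sites near residues that appear important in structural or mutational data will receive lower priority. The tagged medaka line will be bred throughout the project.

**Pilot size.** The number of lines per construct is n = ln(0.05)/ln(1 − p), rounded up, where p is the fraction of untagged lines that rescue. For p = 0.4, six lines give a 95% chance of at least one rescuer, assuming the tag costs no activity. Additional lines cannot compensate for an inactive design.

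**Measurements.** Fold width will be measured in each line and in stage-matched wild-type, mutant and untagged rescue larvae. We will also assess secretion and confirm fusion size by immunoblotting.

**Decision rules.** Only constructs that rescue will be expanded for imaging, and partial rescue will be reported as partial. A construct will be replaced if several lines secrete intact protein while their folds remain narrow. Matrix staining will not qualify a construct, since inactive protein can be delivered normally. If no zebrafish fusion works, we will image the medaka fusion and identify it as a surrogate in every figure.

**Independent confirmation.** Wild-type larvae will be fractionated and blotted for the endogenous protein, with matrix and membrane markers and a cytosolic marker to reveal contamination from ruptured cells. If fractions and images disagree, we will report the location as unresolved.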